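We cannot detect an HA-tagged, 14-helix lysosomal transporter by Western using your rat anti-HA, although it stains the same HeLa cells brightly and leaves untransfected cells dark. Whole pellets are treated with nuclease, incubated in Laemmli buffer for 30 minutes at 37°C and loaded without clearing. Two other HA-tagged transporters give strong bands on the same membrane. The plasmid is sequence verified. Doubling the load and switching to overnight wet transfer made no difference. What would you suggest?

Try the Laemmli incubation at room temperature. The likeliest explanation is that this transporter aggregates even at 37°C. Your staining and controls show that the tag and antibody work, and some very hydrophobic proteins behave much worse in SDS than their relatives.

I would check the following, in order:

- Start with a fresh pellet, since aggregation may be irreversible. After nuclease, add an equal volume of room temperature 2× Laemmli and split it between room temperature and 37°C for 45 minutes. Run both beside untransfected controls and include a long exposure. A specific band only in the unwarmed sample confirms that temperature was the problem, though it may be faint and run below its predicted mass.
- Transfer that gel with its wells and stacker attached and look for aggregates at the top. Also load cells extracted in 1% DDM with protease inhibitors for 30 minutes on ice, cleared, and mixed with sample buffer at room temperature just before loading.
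- The tag may be clipped by lysosomal proteases during preparation, which fixation would prevent. Add inhibitors, including E-64, leupeptin and pepstatin, before the nuclease step and keep it short and cold. Overnight treatment with 50 to 100 nM bafilomycin A1 tests for cleavage in living cells, and a gradient gel will retain small tagged fragments.
- Heavy glycosylation may spread the signal into a faint smear. PNGase F should sharpen it, but omit the usual boiling step and digest overnight at room temperature.

If it stays blank, dot both extracts onto nitrocellulose beside untransfected controls. A positive dot with a blank lane points to gel entry or transfer, while a negative dot suggests tag loss, masking or low overall abundance. In that case, check what fraction of cells stain and enrich by anti-HA immunoprecipitation, or move the tag to the other terminus.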